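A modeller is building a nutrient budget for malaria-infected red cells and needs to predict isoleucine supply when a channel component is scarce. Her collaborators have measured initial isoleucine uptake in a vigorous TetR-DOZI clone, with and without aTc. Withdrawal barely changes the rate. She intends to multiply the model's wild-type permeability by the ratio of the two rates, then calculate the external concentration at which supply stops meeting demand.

The correct multiplier follows from how the cultures were made. Let the unmodified parent have permeability P₀, unaffected by aTc. Tagging, selection and imperfect rescue by aTc together multiply this by B. Withdrawal multiplies it again by W:

P(+aTc) = P₀ × B

P(−aTc) = P₀ × B × W

Dividing the second equation by the first leaves W. Because B cancels, two normal cultures and two badly impaired cultures can give the same ratio. Vigorous growth cannot establish B either, since rich medium can compensate for slow uptake.

The model needs P(−aTc)/P₀, which equals B × W. She must therefore obtain uptake per cell from the stage-matched parent alongside the clone, each with and without aTc. This checks the assumption about aTc and gives B = P(clone, +aTc)/P(parent, +aTc).

Where influx is approximately permeability times external concentration, meeting demand D requires:

C = D/(P₀ × B × W)

If B were one half, omitting it would halve the predicted requirement. She should carry the confidence interval for B × W into C. Attributing a low B to protein scarcity also requires native protein measurements, independent clones and a tag-only control.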